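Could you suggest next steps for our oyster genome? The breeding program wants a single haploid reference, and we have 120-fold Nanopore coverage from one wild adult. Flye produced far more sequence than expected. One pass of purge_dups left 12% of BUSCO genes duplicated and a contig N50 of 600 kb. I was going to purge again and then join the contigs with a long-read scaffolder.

Another purge cannot mend contigs broken by divergent alleles, so use the flagged haplotigs to filter your reads.

Align the reads to the full draft, including haplotigs, with LAST and last-split. Drop those assigned to haplotigs, retain everything else, and start Flye afresh. Repeat until purge_dups flags nothing, resetting its cutoffs each time because filtered regions lose half their depth. Polish whichever round best combines high N50 with low BUSCO duplication while preserving completeness, even if it is an early one. This approach has had little testing, so compare it with your present assembly.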